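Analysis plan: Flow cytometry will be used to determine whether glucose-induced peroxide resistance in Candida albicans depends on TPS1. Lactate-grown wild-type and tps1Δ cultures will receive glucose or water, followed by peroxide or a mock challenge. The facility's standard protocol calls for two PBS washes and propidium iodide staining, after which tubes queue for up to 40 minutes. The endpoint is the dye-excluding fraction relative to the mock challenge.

We will validate the wash fluid first, because PBS can kill tps1Δ cells, apparently by hypoosmotic shock. Mock normalization cancels this loss only if challenged cells suffer it equally, so apparent protection could be false. Every strain and treatment will be washed, stained and held for 40 minutes in PBS, growth medium or 1 M sorbitol. Live cells per ml will be divided by the medium value and checked by plating, since dye exclusion may miss losses. All samples will then be processed in sorbitol, provided recovery is good, before we judge whether TPS1 is needed.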